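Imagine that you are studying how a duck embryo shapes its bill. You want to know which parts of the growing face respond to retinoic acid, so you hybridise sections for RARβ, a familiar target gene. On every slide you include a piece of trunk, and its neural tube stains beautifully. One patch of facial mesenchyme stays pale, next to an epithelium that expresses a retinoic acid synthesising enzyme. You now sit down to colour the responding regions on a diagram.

What colour does that patch get? You do not know yet. The trunk shows that your probe finds its transcript. It cannot show that these facial cells would make that transcript on receiving the signal.

The late chick tailbud teaches us why this matters. It produces retinoic acid and responds to it, yet RARβ is faint there while the nearby trunk stains well. To see the activity, you probe for Crabp2. That gene has DR1 and DR2 response elements, meaning direct repeats spaced by one or two bases, whereas RARβ uses DR5. The spacing may explain the difference, but this is unproven, and the evidence for the marker is qualitative. For the duck face, therefore, Crabp2 is a candidate that you must test.

Begin by making antisense probes for both targets, checking that your Crabp2 template is not its relative Crabp1. Stain matched embryos for the synthesising and degrading enzymes as well, so that you know the likely sources and sinks.

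Next comes the step that decides the matter. Explant the facial region itself, keeping its epithelium, and block the pathway. Give one group RAR and RXR antagonists at 5 µM, another the synthesis inhibitor disulfiram at 1-10 µM, and a third vehicle alone. Give a fourth 100 nM all-trans retinoic acid. Culture for 24 hours. These are chick tailbud conditions, so check that your tissue stays healthy and adjust them if necessary.

Then develop the stains together, section in more than one plane, and score epithelium and mesenchyme separately. Keep the targets whose staining in your patch falls under inhibition. Why is a rise with added retinoic acid insufficient? It tells you that the gene can be induced, while leaving open what normally drives it.

Finally, colour your diagram using the targets that passed, remembering that it shows response and cannot give concentration. If none passed in that patch, mark it as undetermined.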